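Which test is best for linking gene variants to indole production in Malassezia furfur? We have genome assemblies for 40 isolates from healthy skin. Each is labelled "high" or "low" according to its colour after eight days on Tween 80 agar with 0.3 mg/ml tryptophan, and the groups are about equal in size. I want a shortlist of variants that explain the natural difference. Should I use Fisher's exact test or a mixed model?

Use a model that accounts for relatedness, but redo the labels first. Your "low" group may include good producers, because Tween 80 agar can understate their output at this dose. Strains differ in how they respond to the carbon and inorganic sulfur available, as well as the nitrogen. You could miss real associations or end up mapping the response to one medium.

The evidence is too thin to say how many labels are wrong, so find out as follows.

1. Regrow all isolates on peptone-free mDixon. One litre takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Leave out ammonium too.

2. Supply L-tryptophan at 0, 0.1, 0.25 and 0.5 mg/ml, incubate at 30 °C and take pictures on days 4 and 8. Judge both colony and agar colour against each isolate's zero dose, using sterile plates for background. Rank before the colour saturates.

3. Give the pale ones about ten days on another base. One litre takes 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Those that darken now are medium-dependent and should be kept out of the low class.

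4. Grow your candidate highs and lows in broth for a week. Subtract the blank from the cell-free supernatant's OD400 and divide by the culture's OD600, so you do not map poor growth.

5. Check cultures with and without tryptophan by LC-MS or an aryl hydrocarbon receptor reporter. Pigment loss can leave some indoles intact and raise others. A "low" label requires comparable growth, paleness on both bases and little of the compounds or activity you care about.

Then fit the mixed model to the confirmed phenotypes. Treat its hits as candidates for production in culture, which may differ from production on skin.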